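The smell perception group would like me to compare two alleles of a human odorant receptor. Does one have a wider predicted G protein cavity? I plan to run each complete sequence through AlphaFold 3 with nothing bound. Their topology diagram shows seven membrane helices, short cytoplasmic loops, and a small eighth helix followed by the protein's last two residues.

I'll use both complete sequences and measure as planned. The time to consider shortening an input is when a flexible stretch can reach the pocket. Human PAR1 is such a case: modeled alone in AlphaFold 3, it frequently ends up with its long tail inside the G protein cavity. Two residues beyond helix 8 cannot cover that distance.

So each allele gets 20 seeds with five models per seed. I'll compare the width distributions and give the group any difference as a hypothesis for their signaling assay.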